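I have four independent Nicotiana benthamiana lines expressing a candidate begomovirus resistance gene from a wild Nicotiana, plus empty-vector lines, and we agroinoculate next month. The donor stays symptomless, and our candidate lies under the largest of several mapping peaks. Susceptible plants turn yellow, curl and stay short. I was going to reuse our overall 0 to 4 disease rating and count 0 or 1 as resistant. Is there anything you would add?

Several peaks mean that your donor probably has protection this gene cannot supply alone. Even with tenfold less virus, your plants might keep one symptom at nearly full strength and miss your cutoff.

Replace the overall rating with three, one each for yellowing, curling and stunting, running from 1 (absent) to 5 (severe throughout). Never combine them. Rate about ten plants per line blind, beside their own mocks, at roughly 10, 14 and 28 days. Ask whether each symptom is milder than in empty-vector plants, using Mann–Whitney tests with a multiplicity correction.

Run qPCR on young leaves and divide empty-vector load by each line's load. See which symptoms follow the reduction, since evidence from just one system cannot predict that for yours. Commit to that symptom before repeating.

Claim resistance if independent lines repeatedly have less virus and at least one reduced symptom, and describe what persists as incomplete protection. Relief at unchanged load suggests tolerance. Verify success with bacteria-free inoculation to exclude blocked delivery, and examine isoform and protein accumulation before believing a failure.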